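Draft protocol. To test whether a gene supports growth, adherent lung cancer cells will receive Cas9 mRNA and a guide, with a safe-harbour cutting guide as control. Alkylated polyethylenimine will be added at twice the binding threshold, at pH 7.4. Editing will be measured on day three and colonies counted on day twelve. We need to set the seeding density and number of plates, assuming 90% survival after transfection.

Comments. Damage from cutting DNA is already allowed for by the safe-harbour guide. The weaker point is a survival figure that apparently rests on using little carrier. A modest amount can bind everything while leaving the particles prone to coalesce, and coarse particles probably drop onto a monolayer and raise its effective dose.

Twice the binding threshold can still be in that range. Both arms could then lose some 40% of their cells or more, leaving fewer colonies than planned and blurring a real growth defect.

Alkylated polycations at low ratios can aggregate despite almost complete encapsulation and a zeta potential above +40 mV, giving more expression and more death than with much more polymer. The gain in editing may be only modest. Settle this before counting plates.

1. At fixed RNA dose, size complexes at two, four and eight times the threshold after the actual incubation.
2. Remake micron-sized ones near pH 5.4 at identical composition, with buffer-only and polymer-only controls. Reduced size and improved survival would implicate aggregation.
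3. Choose a dispersed ratio that edits adequately, raising polymer before adopting acidic mixing, which can reduce editing.
4. Set seeding density from that preparation's measured survival.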